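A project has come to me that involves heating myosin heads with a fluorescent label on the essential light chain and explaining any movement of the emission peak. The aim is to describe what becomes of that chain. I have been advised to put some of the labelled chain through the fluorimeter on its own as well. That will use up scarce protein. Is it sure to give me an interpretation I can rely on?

Without that sample, I would read blue as burial and expect release to look red. For AEDANS in the C-terminal half of LC1 on isolated skeletal heads, that rule fails. The free chain is about 5 nm bluer than the bound chain, and heating the heads gives a blue step. I could end up dismissing release for no good reason.

So yes, the extra sample will tell me whether release could shift my signal blue, and that is worth the protein. It won't identify what actually causes a step. People have used the comparison on myosin heads, though without testing it against other approaches. Since a different dye, site or protein may behave differently, I need my own spectra.

First I'll remove unreacted dye, because it could redden the free-chain sample and falsely reassure me. Next I'll scan the free chain and the unheated complex several times each, keeping label site, buffer and temperature alike. Then I'll heat the free chain through the whole programme.

If it always matches the unheated complex or lies to its red, release alone can't account for a blue step, and I'll pursue burial or aggregation. If it lies to the blue anywhere, I have to carry both release and burial forward.

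Could a quick spin decide between them? No, it couldn't. I'd expect around half the light chain in the supernatant, but dye could still be buried on the rest. The heavy chain also has to aggregate before it pellets, so I wouldn't learn when the light chain left. Even without large aggregates, soluble complexes could bury the dye.

I'll set the protein aside and do it. If the free chain is bluer, I'll describe a thermal change around the label, and strengthen that to release only when independent data account for both when the step occurs and how big it is.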